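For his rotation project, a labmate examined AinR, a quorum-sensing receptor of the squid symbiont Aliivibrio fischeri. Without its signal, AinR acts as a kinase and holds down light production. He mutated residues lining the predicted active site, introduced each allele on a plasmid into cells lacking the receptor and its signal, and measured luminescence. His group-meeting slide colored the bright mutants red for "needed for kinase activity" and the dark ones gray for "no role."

A culture goes dark once enough phosphate flows through LuxU to LuxO to repress luminescence. Additional flow changes little, so a feeble receptor can look just like an intact one. The gray category may therefore contain major defects, which replication and Western blots cannot rule out.

I would ask him to purify the cytoplasmic regions of the gray variants and measure their labeling by [γ-32P]ATP. AinR carries a receiver domain, so he should change its accepting aspartate to alanine throughout, including in the reference. He also needs a histidine-to-alanine negative control. From at least three gel time courses using equal protein, he should calculate the early, linear slope of background-corrected label per protein as a fraction of the reference slope.

Any gray variant convincingly below a cutoff, perhaps one half if that lies outside reference variation, becomes "important, masked in vivo" once aggregation is excluded. There is too little evidence to predict how many will move, so he must test each. For now, the gray legend should say "sufficient for repression; kinase contribution undetermined."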